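Inherited conditions flatter whatever most resembles their original subject. Newly found RNA-making enzymes are usually screened in the slightly alkaline buffer of a famous relative, T7 polymerase. Those that peak in mild acid produce little there and risk being thrown away.

Likewise, enzymes that dissolve plant cell walls vary so much in preferred acidity that one common buffer can make an effective one seem harmless to leaves. Each needs its own range explored before its performance means much.

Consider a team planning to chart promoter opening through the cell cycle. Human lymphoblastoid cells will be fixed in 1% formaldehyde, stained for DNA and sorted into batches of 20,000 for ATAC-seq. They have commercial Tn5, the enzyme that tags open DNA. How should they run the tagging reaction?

Whenever a sample has been chemically changed, the textbook recipe may no longer suit it. Here fixed nuclei are the unfamiliar enzyme, and temperature replaces acidity. Borrowing the native protocol's 37 °C would weaken the very promoter signal being sought.

The direction is a fact peculiar to this system: 55 °C increases enrichment at transcription start sites roughly 1.5-fold in fixed nuclei, but decreases it in native ones. The team should incubate for 30 minutes at 55 °C, then reverse crosslinks for 15 hours at 65 °C, expecting more mitochondrial reads and marginally less enhancer coverage. Unlike the enzymes, the sorted batches must all share one setting, since temperature itself shifts apparent accessibility.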